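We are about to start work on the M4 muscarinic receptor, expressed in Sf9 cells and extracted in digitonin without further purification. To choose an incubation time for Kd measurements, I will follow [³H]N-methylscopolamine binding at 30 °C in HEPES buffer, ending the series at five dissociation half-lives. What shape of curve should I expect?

Your observation window is set by how fast ligand leaves, so it can only be trusted to capture events at least that fast. If a protein also shifts slowly between states, the curve within that window may look finished while most of the shift lies ahead.

There is a reason to suspect this in your extract. The related M2 receptor, prepared and assayed the same way, reaches maximum binding at about 20 minutes and then subsides to a level that is stable from 9 to 21 hours. It needs about 15 hours, probably because sites redistribute toward lower affinity, although dissociation can look single-exponential. If M4 does likewise, you will see a hump, and stopping early will inflate affinity or capacity. It may instead rise simply to a plateau, since neither the overshoot nor its timing can be assumed to transfer.

To find out, use concentrations below, near and above your estimated Kd. Sample often for an hour, then at 3, 6, 9, 15 and 21 hours, even if the trace flattens early. Should it fall, follow it further before blaming denaturation. Levelling above zero favors redistribution, while unrelenting loss suggests inactivation. Choose a time inside the lasting plateau at every concentration.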